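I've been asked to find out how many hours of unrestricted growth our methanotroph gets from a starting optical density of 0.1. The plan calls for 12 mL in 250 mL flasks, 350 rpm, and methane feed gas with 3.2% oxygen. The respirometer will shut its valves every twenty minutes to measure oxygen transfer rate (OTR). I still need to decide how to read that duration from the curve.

What strikes me is how little of one substrate is on hand at any moment, when that same amount determines how fast it reaches the cells. A source like that weakens as it is used. Demand would be climbing towards a limit that is itself sinking, so I can't assume a clean meeting point.

In my flasks, transfer depends on the gap between saturation and dissolved oxygen, and saturation follows the headspace. Each closure will lower it, as will increasing respiration. That is probably part of why these cultures ease off early, though their oxygen affinity could be involved. If I quoted the time of levelling off, I could be six or more hours late.

I should expect a long, rounded approach to the plateau, then, and give up looking for the corner I know from air. I'll report the time at which ln(OTR) first falls persistently below its straight line, and list the plateau time separately. I'll look at the raw oxygen dips too, but small ones won't guarantee a corner. Finally, I'll add 6 and 20 mL flasks. If transfer is what ends unrestricted growth, the 20 mL cultures should leave the line first and plateau lowest.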